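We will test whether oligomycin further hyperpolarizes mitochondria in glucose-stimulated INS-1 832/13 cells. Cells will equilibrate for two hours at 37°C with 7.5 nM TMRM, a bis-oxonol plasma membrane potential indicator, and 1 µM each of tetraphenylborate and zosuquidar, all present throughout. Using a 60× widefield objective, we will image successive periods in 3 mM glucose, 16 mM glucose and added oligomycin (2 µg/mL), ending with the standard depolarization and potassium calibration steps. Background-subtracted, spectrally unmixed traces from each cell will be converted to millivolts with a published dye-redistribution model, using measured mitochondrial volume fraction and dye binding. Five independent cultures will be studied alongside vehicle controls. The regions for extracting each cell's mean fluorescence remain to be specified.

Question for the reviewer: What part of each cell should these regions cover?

The use of mitochondrial volume fraction in the calibration largely determines what the regions must contain. A model of this kind treats the TMRM signal as the sum of dye in the mitochondrial matrix and dye in the rest of the cell, weighted by their volumes and binding. It then uses the plasma membrane potential to separate uptake into the cell from uptake into mitochondria. The measured region therefore needs the same mixture of compartments that the volume fraction describes.

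Outlining bright mitochondria, or choosing a patch rich in them, would break that correspondence. Widefield images also mix in light from above and below the focal plane, so such regions would not isolate matrix fluorescence anyway. Moreover, oligomycin and the depolarizing agents can change mitochondrial shape and position, moving signal across a small region's boundary. An intensity threshold would select different pixels as the dye leaves during calibration. A whole-cell average is much less sensitive to either problem.

The other effects of the additions give little reason to choose a smaller region. Glucose depolarizes the plasma membrane in these cells, and oligomycin should reverse that as ATP falls and potassium channels reopen. Both alter TMRM uptake, but the bis-oxonol trace lets the model account for this, and unmixing handles the overlap between the dyes. Tetraphenylborate speeds redistribution and can affect dye partitioning, but it is present throughout, including calibration, as is the zosuquidar that suppresses pumped efflux. TMRM can quench its own fluorescence when concentrated, which would undermine a whole-cell average, but that is unlikely at 7.5 nM.

The nucleus might seem worth excluding because it contains no mitochondria. However, it belongs to the nonmitochondrial space in a conventional whole-cell volume fraction, so removing it would enrich the region for mitochondria and risk biasing the millivolt values.

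I am confident in recommending one region covering each entire cell, including the nucleus and dim peripheral cytoplasm, drawn to the cell boundary without taking in its neighbours. The authors should apply that same region to both dye channels through the recording and calibration, and proceed as planned.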